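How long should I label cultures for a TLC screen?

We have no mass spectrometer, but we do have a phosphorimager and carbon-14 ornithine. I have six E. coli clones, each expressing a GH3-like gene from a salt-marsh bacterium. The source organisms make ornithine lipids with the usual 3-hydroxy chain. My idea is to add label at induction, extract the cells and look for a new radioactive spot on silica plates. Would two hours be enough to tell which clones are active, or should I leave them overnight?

Put the label into lysate reactions containing ATP, magnesium and detergent-dispersed free fatty acid, and give every clone a palmitate lane. With this enzyme family, living E. coli can give a blank lane even when the protein is active, and longer labelling cannot be relied on to fix that. The cells may lack enough free fatty acid, although that explanation is unproven. Acid added to the medium gets converted to acyl-CoA on entry.

Run the expected 3-hydroxy acid in its own lane. It can give a far weaker spot than palmitate, so using it alone risks another false negative.

First, prepare cell-free extracts at around 1.5 mg/mL protein, including one from cells carrying empty vector. For each reaction, dry down 100 µL of 0.1% Triton X-100 together with 10 µL of 200 mM fatty acid, resuspend in Tris, and sonicate for 20 minutes.

Next, make that suspension up to 200 µL so that it contains 100 µL extract, 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and 35 µM labelled ornithine. Hold it at 30°C for 30–60 minutes. Quench with 500 µL methanol plus 250 µL chloroform and complete the Bligh–Dyer separation. Most unused ornithine stays in the aqueous layer. Spot equal portions of the organic layers, develop the plate and image it.

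You want a spot that the vector lane lacks and that fades strongly when ATP, magnesium or fatty acid is individually withheld. Hydroxy acid lanes may show an additional spot, because host enzymes appear able to attach some second chain.

These conditions were worked out for just one enzyme, with substrate preference judged qualitatively, so check yours with myristate and stearate too. Migration alone does not prove identity, so send unlabelled reactions from any hits out for LC-MS and, if feasible, knock out the native gene.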